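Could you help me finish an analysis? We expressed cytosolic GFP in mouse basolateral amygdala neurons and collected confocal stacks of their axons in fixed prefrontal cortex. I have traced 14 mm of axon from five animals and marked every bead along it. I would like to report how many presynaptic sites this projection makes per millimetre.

Most people would divide bead count N by length L, but some beads lack synapses and some synapses lie between beads. Published synaptic fractions disagree, possibly through pathway or method, so check yours.

Examine some of the same axons by volume electron microscopy. Measure p, the fraction of beads that are synaptic, and s, the fraction of presynaptic sites your marking caught. Report p × N / (s × L), carrying both uncertainties. Failing that, report N / L as raw varicosity density, with a sensitivity range stating your assumed p and s.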